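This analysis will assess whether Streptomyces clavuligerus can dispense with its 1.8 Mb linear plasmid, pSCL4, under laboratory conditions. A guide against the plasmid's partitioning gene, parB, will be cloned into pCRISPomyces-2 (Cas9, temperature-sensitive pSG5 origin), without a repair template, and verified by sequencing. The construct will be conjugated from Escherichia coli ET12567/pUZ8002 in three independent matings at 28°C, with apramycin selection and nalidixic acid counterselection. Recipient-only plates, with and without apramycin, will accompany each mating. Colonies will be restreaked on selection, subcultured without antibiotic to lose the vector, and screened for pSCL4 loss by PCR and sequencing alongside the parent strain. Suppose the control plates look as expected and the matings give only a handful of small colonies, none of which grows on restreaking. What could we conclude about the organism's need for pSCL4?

A recipient cell must survive several events before its need for pSCL4 is tested. It has to receive the vector, establish the pSG5 replicon, express apramycin resistance and tolerate constitutively produced Cas9. The mating temperature of 28°C is permissive for pSG5, but that does not guarantee stable replication in this host, and strong Cas9 expression can be toxic to streptomycetes regardless of the guide. A cell that receives the vector but cannot maintain or tolerate it may grow briefly on transient resistance, form a small colony and then fail on fresh apramycin. This would reproduce the entire result with pSCL4 playing no part. Recipient-only plates show that the cells are viable and the selection works, but none of those cells encounters the vector.

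If Cas9 does act, the cell experiences a double-strand break in a very large replicon, repeated on any intact copy, with no supplied repair template. That is different from quietly failing to inherit a plasmid. Broken DNA, or abrupt loss of plasmid-encoded functions such as linear chromosome end maintenance, could kill most cells even if a rare adapted cell could live without pSCL4. Because the colonies die before screening, there is no evidence that any of them lost it.

Nothing can therefore be concluded about whether pSCL4 is essential. Failure to establish or tolerate the vector is at least as plausible as lethal curing. The matings should be repeated alongside pCRISPomyces-2 without a targeting guide, a Cas9-free pSG5 vector and an integrative vector such as pSET152, which together separate Cas9 toxicity, replication failure and poor transfer. If the guide-free vector fails, a different replicon or weaker, inducible Cas9 is needed. If it succeeds, several pSCL4 guides and a Cas9-independent parB deletion should be tried. One verified, viable plasmid-free clone would establish dispensability.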